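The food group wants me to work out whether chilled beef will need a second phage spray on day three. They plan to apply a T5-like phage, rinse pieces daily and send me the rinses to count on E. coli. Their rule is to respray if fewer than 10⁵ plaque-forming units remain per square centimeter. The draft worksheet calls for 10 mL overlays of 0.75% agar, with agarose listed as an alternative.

Their rule is an absolute threshold, so a plating loss goes straight into the verdict. With this phage type and host, 0.75% agar returns only a quarter to a half of what 0.3% agar does. Meat really carrying twice the cutoff could look due for another spray.

Would dilute agarose do? It would still cost me about a third of the count, and the plaques would be no more than half as wide as in soft agar. I suspect the small size comes down to agarose setting into a tougher gel, though I wouldn't rule out some help from agar's minerals or charged polysaccharides.

I'll dissolve 3 g of agar per liter of LB. Each 10 mL portion, held at 47 °C, gets 100 μL of diluted rinse and 200 μL of cells, then goes onto a 1.5% base. Half an hour at 20 °C and a night at 37 °C follow. Titer times rinse volume, divided by meat area, gives the residue. I'll make the respray call from 0.3% agar, used on every sampling day.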